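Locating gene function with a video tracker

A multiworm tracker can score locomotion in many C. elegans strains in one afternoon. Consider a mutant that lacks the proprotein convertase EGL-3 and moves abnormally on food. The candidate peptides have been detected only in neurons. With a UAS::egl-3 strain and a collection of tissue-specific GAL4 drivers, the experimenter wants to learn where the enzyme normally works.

Drive expression separately in neurons, intestine and muscle, and track non-transgenic siblings as controls. Then remove endogenous egl-3 from each native tissue, because rescue shows only which source can suffice. Convertases sometimes rescue from tissues with no detectable substrate, possibly through secretion. In insulin-dependent dauer formation, limited evidence suggests that intestine can equal or surpass neurons. Laboratories disagree for unknown reasons, however, and other phenotypes recover fully from particular neurons while intestine fails. Check your own behavior both ways, and base any claim of requirement on removal.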